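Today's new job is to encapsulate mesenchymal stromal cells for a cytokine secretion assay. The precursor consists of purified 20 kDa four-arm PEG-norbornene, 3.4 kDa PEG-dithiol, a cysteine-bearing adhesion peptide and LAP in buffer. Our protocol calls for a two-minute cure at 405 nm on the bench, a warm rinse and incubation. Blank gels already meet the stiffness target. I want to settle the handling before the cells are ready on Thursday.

Is there anything in this mixture that makes an early warm rinse risky? That happens with inks containing a small toxic monomer such as dimethylacrylamide. Much of it can remain free after gelation, and it does more damage to warm cells. For one of those, I would cure and wash at 4 °C before incubating.

Our network is built from 20 kDa and 3.4 kDa polymers, with a peptide for attachment. There is no small toxic comonomer, so the reason for chilling is absent. Moving to the cold room would only mean rechecking the cure, the mechanics and the cells' cold tolerance.

I'll follow the protocol as written. I'll harvest just before mixing, cast promptly, give the two-minute exposure at room temperature, rinse with warm medium and put the gels at 37 °C. Spare gels will provide the routine viability stains on days 0, 1 and 7, since I need to know that the cells are alive to interpret their secretion. Thursday can go ahead.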